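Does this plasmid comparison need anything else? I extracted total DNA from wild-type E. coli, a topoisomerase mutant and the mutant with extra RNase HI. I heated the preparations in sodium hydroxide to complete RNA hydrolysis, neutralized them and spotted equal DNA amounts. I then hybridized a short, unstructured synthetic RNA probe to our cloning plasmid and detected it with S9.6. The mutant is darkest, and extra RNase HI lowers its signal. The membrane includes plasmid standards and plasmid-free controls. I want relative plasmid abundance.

Reading intensity against standards is the normal approach, and it can mislead when cellular double-stranded RNA remains to bind S9.6. That is why native R-loop blots need RNase III, with and without RNase H. Your alkaline hydrolysis has already destroyed cellular RNA, and the unstructured probe supplies no RNA duplex, so you can use the standards directly.

Subtract the plasmid-free background, convert unsaturated spots to plasmid amounts, and divide by the wild-type value. Report the result as approximate relative plasmid abundance per unit of DNA, using independent cultures as replicates.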